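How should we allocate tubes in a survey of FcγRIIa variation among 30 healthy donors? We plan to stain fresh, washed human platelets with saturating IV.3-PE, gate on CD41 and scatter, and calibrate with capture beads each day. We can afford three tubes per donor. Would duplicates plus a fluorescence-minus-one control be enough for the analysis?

Counting at saturation raises the question of whether the antibody will spill onto a related protein, adding variation that replicates can't reveal. IV.3 can do so with FcγRIIb, which is why basophil counts call for unlabeled aglycosylated 2B6 in each tube. Results differ among labs, so check that if you ever extend the survey to leukocytes.

The error requires FcγRIIb on the gated cells, however, and platelets have none. You need neither 2B6 nor extra tubes for blocked comparisons.

Your allocation is fine. Use a concentration that saturates both platelets and beads, fit log binding capacity against log fluorescence, and convert all three tubes. Subtract the converted background, use the duplicates to estimate technical error, and report each donor's mean as antibody-binding sites per platelet.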